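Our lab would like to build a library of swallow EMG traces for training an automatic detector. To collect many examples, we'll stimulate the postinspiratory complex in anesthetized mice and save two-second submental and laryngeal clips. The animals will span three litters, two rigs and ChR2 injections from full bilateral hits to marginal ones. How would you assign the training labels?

The marginal injections catch my attention, because you'll be manufacturing examples of a patterned act with a stimulus that sometimes reaches few of the relevant cells. Such partial drive may call up the right muscles without the organization that defines the act.

For you, that means clips which look convincing and teach the wrong thing. One would guess that a marginal mouse simply loses its submental burst. In fact, sparse, uneven expression can give clear bursts on both channels, laryngeal peak first, contained within the light pulse and scaling with it. The pattern is still tentative, and possibly reflects a half-engaged swallow generator. Label it as swallowing and your detector may learn that order is irrelevant, then overcount wherever it's used.

I would use four labels: swallow, atypical mixed, laryngeal activation and no response. Collect about 25 clips at each of five pulse lengths from 40 to 200 ms per mouse. Reserve "swallow" for submental-first patterns that persist beyond short pulses and keep roughly constant duration. Confirm that this rule accepts water swallows, without demanding equal size, since genuine light-evoked ones can be smaller. Hold ambiguous clips out of training, and label clear, reversed bursts that lengthen with the pulse "atypical mixed".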